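A materials scientist would expect fluorescence to climb as a tissue-matrix gel crosslinks. At first it can fall, because the added enzyme and peroxide diminish the matrix's native glow, possibly by oxidizing it. Crosslinking is underestimated.

Similarly, a microbiologist expects growth to raise optical density. But bacteria can decolorize a medium made from wood while they cloud it, so growth reads low or absent. In both, a shrinking background conceals a real increase.

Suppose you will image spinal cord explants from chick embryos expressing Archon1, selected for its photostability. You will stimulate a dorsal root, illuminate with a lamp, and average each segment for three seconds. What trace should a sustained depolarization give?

This reading also pools a target with its surroundings, so losses in one can offset gains in the other.

| Case | Rising signal | Falling background |
|---|---|---|
| Gel | Crosslinks | Matrix glow |
| Culture | Cloudiness | Medium colour |
| Explant | Archon1 brightening | Possibly tissue fluorescence |

Suspect a plateau that sags, making a sustained response look transient. Here light alone may drive the loss, so the control needs matched illumination.

Photostability in laser-lit single cells does not predict wide-field drift under a lamp. Archon1 brain slices lose roughly 4 to 5% in three seconds, although the cause is unconfirmed and explants may differ. Record equally long unstimulated sweeps in each field, subtract them, and divide by resting fluorescence. Trust any remaining sag only if it exceeds the residual in an independently corrected unstimulated sweep.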